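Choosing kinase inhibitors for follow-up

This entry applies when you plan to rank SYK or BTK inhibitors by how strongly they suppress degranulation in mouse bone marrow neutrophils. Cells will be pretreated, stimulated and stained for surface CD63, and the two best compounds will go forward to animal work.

A stimulated cell's CD63 signal combines its resting display with whatever stimulation adds. In HoxB8-derived neutrophils, deleting SYK or BTK lowers the resting part without reducing the fold rise. Whether drugs or primary cells behave likewise remains open.

1. Plate vehicle and each compound with and without stimulus, because a lowered baseline could pass for potency.
2. Assay released myeloperoxidase (MPO) from the wells you stain. The bacterial effector YopH can stop MPO release from HoxB8-derived cells while considerable CD63 persists, although unmatched assays and doses cloud that comparison.
3. Record fold rise and baseline-subtracted increase, since a ratio can disguise a small response.
4. For both readouts, compute inhibition as 1 − (drug increase/vehicle increase). Run three independent experiments to gauge noise.
5. If baselines shift, stain permeabilized cells. A total at least matching a clearly positive vehicle sample rules out CD63 depletion.
6. Rank by CD63 where the readouts agree. Where they diverge beyond noise, add elastase, because MPO is not necessarily the better judge, and choose compounds by cargo release.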